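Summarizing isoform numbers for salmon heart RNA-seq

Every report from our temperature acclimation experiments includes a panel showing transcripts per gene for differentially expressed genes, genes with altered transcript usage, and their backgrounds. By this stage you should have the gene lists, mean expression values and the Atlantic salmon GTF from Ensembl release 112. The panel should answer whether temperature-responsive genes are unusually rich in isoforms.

1. Inspect the genome-wide count distribution before subsetting. Expect nothing above ten transcripts. We suspect a pipeline ceiling but lack confirmation, so compare with long reads where possible.

2. Close the histogram with a bin called "ten or possibly more", because an exact label would overstate what we know.

3. Print how much of each set occupies that bin. Larger fractions leave more room for hidden isoforms, which tend to flatten differences between sets.

4. Withhold those genes from every mean, backgrounds included, so all sets follow one rule. Caption the means as applying below ten. They will be lower, and reduced bias has not been established. The genes stay in the expression results.

5. Match each background to its test's filters, since usage changes are detectable only with multiple isoforms.

6. Apply the permutation Wilcoxon test with expression strata to two versions of the data, one lacking ceiling genes and one holding them as a tied top category. If the outcomes diverge, note that the answer turns on counts we cannot pin down.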